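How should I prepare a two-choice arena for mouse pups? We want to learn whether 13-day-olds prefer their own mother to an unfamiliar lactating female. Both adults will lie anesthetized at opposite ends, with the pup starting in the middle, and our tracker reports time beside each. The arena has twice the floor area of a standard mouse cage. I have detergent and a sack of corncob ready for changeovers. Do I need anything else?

Most people would start by washing the arena and pouring in fresh corncob for every pup. Unfortunately, that can leave most pups frozen where you put them, even with their mother nearby. An unfamiliar floor seems to suppress movement, and a pup that stays in the middle tells you nothing about preference. Make the entire floor smell of home.

1. Save enough soiled bedding from each litter's cage for all its trials, matching the collection spot and days since cage change.
2. Combine 30 cc of it with every 100 cc of clean corncob. Your floor needs about 60 cc plus 200 cc. Distribute it uniformly so that neither end smells more like the nest.
3. Pose both adults alike and balance the mother's side across trials. Keep them and the waiting pups warm.
4. Release one pup and film from above for five minutes.
5. Empty, wash and dry the arena, then refill it with that litter's mixture. Never substitute plain corncob or another litter's supply.
6. Pilot this with untreated pups from several litters. If they stay frozen, adjust the bedding first. If they walk but arrive late, extend the trial, remembering that this prolongs separation. Then lock the settings.
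7. Draw belly and back zones for each adult. Report entry, latency, summed zone time and mean distance to her nearer zone, with immobility scored separately.
8. Retain nonarrivals as censored latencies, test several pups per litter, and include litter in your model.

The recipe comes from limited experience with a single adult in the cage and is not known to be optimal, so your pilot matters. Describe any preference as measured against a home-odor background. If you later ask about nest odor itself, vary the added bedding deliberately.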